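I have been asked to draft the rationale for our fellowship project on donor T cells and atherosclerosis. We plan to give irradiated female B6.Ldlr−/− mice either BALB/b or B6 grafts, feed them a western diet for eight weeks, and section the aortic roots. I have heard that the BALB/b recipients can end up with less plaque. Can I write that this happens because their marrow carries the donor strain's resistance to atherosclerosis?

No, I can only offer that as a candidate, beside run-to-run variation and the mismatch itself. I can say that BALB/b grafts sometimes yield less plaque than separately run B6 grafts, although adding BALB/b T cells enlarges lesions. Labs get differing results, so we should check both donors, with and without T cells, in one cohort. Even that won't separate donor genetics from mismatch. I will leave the cause open and propose starting with BALB/b marrow with versus without T cells, using the B6 pair to test whether the harm requires mismatch.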